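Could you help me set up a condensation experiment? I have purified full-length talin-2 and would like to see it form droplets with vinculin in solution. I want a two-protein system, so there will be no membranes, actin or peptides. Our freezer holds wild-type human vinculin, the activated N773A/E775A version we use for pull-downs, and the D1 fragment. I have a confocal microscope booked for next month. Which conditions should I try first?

First make a new construct: full-length human vinculin carrying N773A/E775A plus K944Q/R945Q/K1061Q. Two contacts hold vinculin's head to its tail, and your pull-down mutant weakens only one. With the other intact, it stays too closed to link autoinhibited talin into a network. Expect essentially no droplets from any of your three stocks. D1 binds talin but probably cannot connect its dimers.

Premix the fivefold mutant with talin-2, then dilute into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Count the salt your stocks bring, because condensation is sensitive to it. An equimolar series from 1 to 6 µM is a starting guess. Measure total droplet volume after one hour at room temperature.

Look for spheres that fuse and recover from photobleaching. Wild-type vinculin should fail, as should the fivefold mutant with A50I added to block talin binding. If your main sample stays clear, verify the construct before raising the crowder.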